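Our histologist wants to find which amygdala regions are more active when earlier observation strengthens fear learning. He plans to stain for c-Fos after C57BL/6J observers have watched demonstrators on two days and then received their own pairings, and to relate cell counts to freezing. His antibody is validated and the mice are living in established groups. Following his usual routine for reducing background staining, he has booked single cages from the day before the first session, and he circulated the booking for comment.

He should cancel the single cages. His map depends on strong learning, and isolating these observers from 24 hours before observation weakens their subsequent conditioning. Cleaner staining cannot recover that loss. Observers and controls should stay with familiar cagemates beforehand and overnight between sessions, leaving only for procedures and about 15 minutes before conditioning. Identically housed controls will supply the staining baseline. Because the housing evidence is limited and concerns behavior alone, he should confirm that his grouped observers freeze more than controls before committing tissue to the map.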